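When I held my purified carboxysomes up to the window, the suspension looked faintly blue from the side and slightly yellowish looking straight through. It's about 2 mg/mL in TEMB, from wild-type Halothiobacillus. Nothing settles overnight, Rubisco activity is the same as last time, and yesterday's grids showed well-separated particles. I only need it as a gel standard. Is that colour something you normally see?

Yes, that's normal for a carboxysome suspension at that concentration. The particles are roughly 120 nm across and scatter blue light more strongly than red, so you see the scattered blue from the side and the remaining, slightly yellow light when you look straight through. It's the Tyndall effect, just as in very dilute milk.

With no settling, unchanged activity and well-separated particles, your prep is ready to use. About 5 to 10 µg per lane (2.5 to 5 µL) suits Coomassie staining, and a 4 to 20% gel will show both the large components and the shell proteins near 10 kDa, provided you keep the dye front on the gel. Freeze single-use aliquots in sample buffer so that the standard stays consistent between runs.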